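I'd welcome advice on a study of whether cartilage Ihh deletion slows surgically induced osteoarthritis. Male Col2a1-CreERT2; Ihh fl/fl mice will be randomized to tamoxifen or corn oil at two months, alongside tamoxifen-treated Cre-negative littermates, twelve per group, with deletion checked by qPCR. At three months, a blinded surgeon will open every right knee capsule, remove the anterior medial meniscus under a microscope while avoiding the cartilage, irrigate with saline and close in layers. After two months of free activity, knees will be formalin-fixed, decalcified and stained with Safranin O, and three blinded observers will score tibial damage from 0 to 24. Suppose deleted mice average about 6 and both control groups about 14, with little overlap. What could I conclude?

Your operation does more than remove meniscus. Cutting the capsule causes bleeding and synovitis, exposure and saline can stress surface chondrocytes, and sutures irritate tissue. Without a sham, you can't measure those contributions separately. However, opening and closing a mouse knee usually leaves little cartilage damage two months later, far short of 14 out of 24, whereas meniscal loss alters loading with every step. All groups also get the same operation from a blinded surgeon, so this doesn't explain an eight-point gap. Your question concerns surgically induced disease, which includes the surgical approach.

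Tamoxifen also has other effects, particularly on bone through oestrogen receptors, and neither oil nor the Cre transgene should simply be assumed inert. Your controls address these well. Tamoxifen-treated Cre-negative mice and oil-treated Cre-positive mice both score about 14, so neither the drug nor carrying the transgene accounts for the protection.

At the bench, decalcification can leach proteoglycan and weaken Safranin O staining, mimicking damage. To create your result, it would have to affect both control groups much more than the deleted group. That is implausible with shared processing, and leaching wouldn't produce clefts or erosion.

With deletion confirmed, you could conclude that deleting Ihh in Col2a1-expressing cartilage cells before injury substantially reduces tibial cartilage damage two months after partial meniscectomy in male mice. That supports Ihh promoting post-traumatic osteoarthritis, and you don't need a sham group to make the claim. The single endpoint doesn't distinguish delay from lasting protection, and the effect could involve growth plate or subchondral changes as well as articular chondrocytes directly. Whether blocking Ihh helps established disease would need deletion after surgery.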